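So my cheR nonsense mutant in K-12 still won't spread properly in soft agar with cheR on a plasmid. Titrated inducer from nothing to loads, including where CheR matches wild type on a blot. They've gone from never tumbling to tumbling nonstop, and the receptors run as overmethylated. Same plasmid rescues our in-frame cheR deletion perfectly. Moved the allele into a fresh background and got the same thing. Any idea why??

Your nonsense allele is almost certainly polar on cheB. The operon runs tar, tap, cheR, cheB, cheY, cheZ, and a premature stop can reduce downstream expression through Rho-dependent termination or lost translational coupling. Without CheR, receptors are unmethylated and the cells swim smoothly. Restore CheR with too little CheB to oppose it, and methyl groups pile up, so they tumble constantly and still can't adapt. That also explains why the in-frame deletion rescues and why the problem follows the allele into a fresh background.

The quickest check is to blot for CheB in the nonsense mutant, the in-frame deletion and wild type, ideally with CheY and CheZ too. I would expect CheB to be low only in the nonsense strain. Low CheZ could add to the tumbling, but wouldn't by itself explain the overmethylation, and there is evidently enough CheY to tumble. Without antibodies, use RT-qPCR on the downstream genes, bearing in mind that normal RNA wouldn't exclude a coupling defect.

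The decisive test is to supply cheB as well. Use a compatible, separately inducible plasmid, hold CheR at the level you already know matches wild type, and titrate CheB up from zero, since too much also impairs spreading. Alternatively, clone cheR and cheB together with their native junction, which helps preserve their ratio. Compare with cheR alone, empty vectors and the rescued deletion in tryptone soft agar (about 0.3%) at 30°C for around eight hours. Runs, spreading and the receptor band pattern should recover together. If methylation normalises but spreading stays poor, supply the whole stretch from cheR through cheZ. Inoculate from fresh colonies, because flares on soft agar are often suppressors.

If you just need a cheR null, use the in-frame deletion. If this particular allele matters and adding the downstream genes fails, sequence the operon, since a linked cheB mutation could have travelled with it if you moved it by P1, and revert the stop to confirm the cause.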